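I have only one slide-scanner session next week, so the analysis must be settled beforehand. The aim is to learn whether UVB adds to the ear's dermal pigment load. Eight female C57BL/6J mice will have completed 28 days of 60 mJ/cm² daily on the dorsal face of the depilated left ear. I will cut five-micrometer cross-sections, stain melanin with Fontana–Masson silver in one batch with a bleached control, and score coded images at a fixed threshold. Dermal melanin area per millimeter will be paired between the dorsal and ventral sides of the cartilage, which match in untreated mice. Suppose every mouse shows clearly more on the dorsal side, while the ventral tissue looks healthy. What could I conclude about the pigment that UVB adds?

Matching sides in untreated mice establish a common starting point, but the subtraction also assumes that the ventral side stays at that level for 28 days. Direct exposure is a limited threat, because UVB is strongly attenuated by the dorsal skin and cartilage. Any ventral pigmentation caused by transmitted light or circulating signals would shrink the difference, so it could not create the dorsal excess.

Ventral loss would be more misleading. Mouse ear dermis already holds melanin in melanocytes and macrophages, and that pigment is released, taken up again and carried by mobile cells. Repeated dorsal inflammation could draw such cells through gaps in the cartilage or around its edge, or alter clearance through lymphatics. If both sides begin at 10 units and three move across, the result is 13 against 7, a nearly twofold difference with nothing added. Genuine addition giving 16 against 10 produces the same paired difference. Healthy ventral tissue does not separate these cases, since pigment can leave without visible injury.

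Swelling is less troubling, because area per millimeter of length is not diluted by a thicker dermis, although stained area remains only a proxy for melanin mass. Staining and scoring artifacts are also unlikely to explain a clear, consistent result, given one batch, a bleached control, coded images and a fixed threshold.

The supposed result would firmly show a dorsal excess in treated ears, but would not by itself show that the ear gained pigment, or how much. Real addition is the likelier explanation, yet redistribution remains an untested risk. Before the scanner session, put matched sections of unirradiated ears into the same staining batch, ideally from depilated age-matched females, or otherwise from the right ears. Make dorsal plus ventral melanin per millimeter the primary comparison, reporting each side as well. A higher total would support added pigment, whereas an unchanged total with a depleted ventral side would point to relocation.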